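**Background**

"These embryos cannot be made to implant" is the hasty verdict when mice with deficient uterine glands and weak progesterone signalling ignore the implantation signal LIF on day 4. In fact, the uterus is still preparing, and an injection on day 5 restores attachment.

Slices of aged rat brain invite a similar verdict. Four hours after cutting, slow stimulation weakens their synapses much less than those of younger adults. By six hours the gap has largely closed, possibly through changes in resting calcium.

Each test is held when a brisker system would be ready, and so reports lateness as a defect.

**Exercise**

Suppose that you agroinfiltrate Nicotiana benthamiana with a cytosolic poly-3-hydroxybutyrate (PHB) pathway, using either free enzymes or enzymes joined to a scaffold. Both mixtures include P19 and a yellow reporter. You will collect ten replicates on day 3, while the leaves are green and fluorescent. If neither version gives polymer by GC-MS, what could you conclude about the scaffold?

**Solution**

The assay date suits a quick responder, and at such a date slow success and failure give the same reading. The reporter stands in for the normal mouse or younger slice, and polymer for the delayed response. Two blanks could therefore conceal two working pathways, even very unequal ones, and a useful scaffold might be abandoned. You could conclude only that neither had made detectable PHB by day 3.

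Cytosolic PHB can remain undetectable throughout the expression peak on days 3–5, probably because it builds up slowly. Unlike the slices, however, these leaves are not known to respond to waiting alone. Re-infiltrate the same areas, including pathway-free controls, with fresh cultures on day 5. Harvest on day 13, recording damage instead of cutting the run short to avoid it. Compare the versions once your reference exceeds both the controls and the quantification limit.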